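Chlorophyll fluorescence is meant to tell a cereal breeder which lines will survive winter. You freeze a leaf, thaw it and measure its glow. Yet freshly cold-hardened leaves predict survival poorly, while leaves picked in late winter do better, possibly because their photosynthetic membranes first need to experience real frosts.

Now take a microbiologist counting Pseudomonas aeruginosa on rich agar containing triclosan, which it normally resists. Cells handled in broth form colonies as expected. After half an hour in phosphate-buffered saline, many fail to, though they are still alive. Nobody knows why.

In both cases the test stays fixed, and the answer depends on what the cells went through beforehand. Bring that to a choice in yeast.

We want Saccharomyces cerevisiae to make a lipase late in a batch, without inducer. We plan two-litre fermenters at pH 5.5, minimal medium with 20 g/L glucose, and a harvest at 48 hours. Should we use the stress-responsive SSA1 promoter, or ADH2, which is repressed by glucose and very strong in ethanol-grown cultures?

The case for ADH2 rests on cells with a different past from ours. Ethanol is the common test, like the freezer or the agar. Ours will meet it only after running out of glucose, as those bacteria meet triclosan only after saline. The analogy gives us grounds for doubt, but the direction has to be known: expect about thirtyfold less expression, and a poor yield you might blame on the lipase. Limited protein synthesis after the sugar runs out may be responsible.

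Strength on ethanol, then, does not predict strength after the diauxic shift. The microbiologist can drop the saline, but our process needs its glucose, so we change the promoter. Take SSA1, which rises across the shift and peaks near 48 hours; HXT7 would suit a 24-hour harvest. As the evidence is limited, follow GFP fusions in the production medium, every four hours around the shift and on to harvest. Then compare the best two by lipase yield.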